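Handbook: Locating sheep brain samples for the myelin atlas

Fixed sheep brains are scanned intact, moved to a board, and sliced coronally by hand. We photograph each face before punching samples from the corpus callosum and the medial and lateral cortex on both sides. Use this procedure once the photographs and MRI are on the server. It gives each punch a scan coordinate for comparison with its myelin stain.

1. Draw separate left and right 3D masks on the MRI. Handling can change the fissure's width and probably shifts one hemisphere forward, leaving a step in depth that a single smooth surface misses.
2. Convert the photograph to grayscale at scan resolution. Score matches with modality independent neighborhood descriptors, which compare local structure despite differing contrast.
3. Run rigid, affine, and sparse in-plane fits for each mask, so that each side finds its own position.
4. Finish both fits by freeing all three displacement components together at about 32 control points. In-plane warping alone merely distorts anatomy from the wrong level. Human slabs can need 6 to 7 mm of depth, so do not assume that 3 mm covers sheep.
5. Combine the mappings as T = wT_left + (1 − w)T_right, lowering w smoothly from one to zero across the midline. This keeps a seam out of callosal punches.
6. Check for folding and measure independent landmark errors. Blending rests on visual assessment in human brains, so its accuracy in sheep needs confirming.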